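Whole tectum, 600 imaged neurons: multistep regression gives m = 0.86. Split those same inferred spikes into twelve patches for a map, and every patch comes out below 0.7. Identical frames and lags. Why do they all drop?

Most likely it's because each patch has only about 50 neurons. Multistep regression only corrects for subsampling when it simply rescales the autocorrelation curve. Summing a small, fixed set of cells into imaging frames can break that and bias m downward, even with perfect spike inference. The whole isn't an average of the patches: summing 600 cells strengthens slow shared activity relative to each cell's fast fluctuations, such as bursts and inference errors. In a small patch those weigh more and pull the fit down.

There may also be a real spatial effect, since activity leaving a patch is lost locally but still counts in the whole tectum.

1. Check that you're fitting b*m^k with b free and lag zero excluded. Otherwise, smaller samples will be biased further downwards.
2. Fit about a hundred random sets of 50 cells from across the tectum. If these also fall below 0.7, cell count explains it. If they stay near 0.86, the effect is spatial, and intermediate values suggest both.
3. If it's cell count, repeat at larger sizes and use patches big enough for m to level off. Four patches of 150 may do, but let your curve decide. To keep finer patches, try splitting each into random halves and fitting the lagged cross-covariance between their sums, averaged over splits. This removes each cell's correlation with itself, but first check that it recovers about 0.86 from the random sets of 50.

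For the map, use equal cell counts and show each patch relative to random sets of that size. I'd label it as local decay time, since a low value doesn't establish that a patch is further from criticality.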